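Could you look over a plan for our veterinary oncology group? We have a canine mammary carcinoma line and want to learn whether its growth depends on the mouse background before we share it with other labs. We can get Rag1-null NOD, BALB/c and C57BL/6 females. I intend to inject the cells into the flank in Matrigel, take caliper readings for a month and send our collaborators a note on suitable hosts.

Tumor volume reflects the host and the implantation site together, so a host difference can be plain in one place and invisible in another. Human MDA-MB-231 cells can reveal Rag1-null strain differences only under the skin, yet reveal the effect of host integrin α11 only in the mammary fat pad. Your flank design could thus miss an effect, and it cannot guide collaborators who use the fat pad. The evidence is slim and may not carry over to dog cells, so find out by using both sites.

1. Try your line at both locations in a pilot. Use the results to adjust dose and timing, and the spread to calculate animal numbers. NOD is a sensible first host, though its flank growth may match or trail its fat pad growth.
2. In the main experiment, allocate females of each background at random to flank or fourth fat pad. Keep age, cell harvest and dose alike throughout.
3. Start from 2.5 million cells in 100 µL of phosphate-buffered saline. Drop the Matrigel if the cells engraft without it, because it might cover up differences in host stroma.
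4. Follow volume, calculated as length × width²/2, over four weeks. Aim to compare sites around day 21, or sooner if tumors approach 500 mm³, where ulceration and necrosis become a concern.
5. Use a mixed model of log volume containing strain, site, time and their interactions, with a random mouse effect. Test the strain-by-site term itself, then back-transform strain contrasts into ratios with confidence intervals for each site. For tissue sections, treat images as nested within tumors.
6. Check sensitivity with the NOD versus C57BL/6 flank contrast. If your line shows nothing, MDA-MB-231 makes a useful reference.

Give your collaborators separate advice for each site, and limit any claim of equal growth to the location, dose and duration you tested.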